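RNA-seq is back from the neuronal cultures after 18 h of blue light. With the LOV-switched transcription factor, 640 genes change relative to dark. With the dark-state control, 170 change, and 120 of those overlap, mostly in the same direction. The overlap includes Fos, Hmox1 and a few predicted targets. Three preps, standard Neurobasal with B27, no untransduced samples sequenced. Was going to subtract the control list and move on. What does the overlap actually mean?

The overlap most likely reflects the light exposure itself. Blue light excites riboflavin in Neurobasal, generating reactive oxygen species, and Hmox1 and Fos both fit that response. Warming could contribute. The predicted targets may simply be stress responsive too, or your control may still switch. Even a cysteine mutant such as AsLOV2 C450V can respond over 18 hours, possibly through flavin photoreduction, though this varies between constructs and needs checking in yours. Constant dark activity alone wouldn't produce a light versus dark difference.

I wouldn't subtract the list, because you'd lose real targets that also respond in the control and keep artefacts that narrowly missed significance there.

1. Fit all samples together in DESeq2 or edgeR with prep, construct, light and a construct-by-light interaction. The interaction identifies genes that respond differently with the working switch, though three preps give modest power and residual switching would shrink the differences.
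2. Plot the two sets of fold changes against each other. Shared light effects will lie along the diagonal, while targets responding more strongly with the switch will depart from it.
3. Run qPCR for Fos, Hmox1 and the overlapping targets in untransduced cultures, lit and dark. Induction there confirms a light artefact, whereas targets induced only with the control construct suggest residual switching. In that case, if it's AsLOV2, try Q513L and confirm that it holds the switch's dark output under light.

For the next experiment, use a photostable medium such as BrainPhys Imaging, pulse the light at the lowest effective dose, and check the medium temperature. Validating your best hits at 4 to 6 hours will also favour direct targets.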